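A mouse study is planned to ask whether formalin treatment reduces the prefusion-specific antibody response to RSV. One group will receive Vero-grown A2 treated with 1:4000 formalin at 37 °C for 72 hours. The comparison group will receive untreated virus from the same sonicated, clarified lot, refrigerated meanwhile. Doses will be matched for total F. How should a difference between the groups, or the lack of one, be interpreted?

Prefusion dose equals total F × starting prefusion share × fraction retained. Matching total F controls only the first term. Sonication can leave the second small, and both classic formalin treatment and three unfixed days at 4 °C leave little of the third. Similar responses could therefore mean that neither group received much prefusion F.

Raise the starting share by harvesting at 60–63 hours without sonication. To improve retention, give the untreated comparator on its harvest day, and add a group receiving virus fixed fresh with about 0.05% formaldehyde at 25 °C for 24 hours, with inactivation confirmed.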